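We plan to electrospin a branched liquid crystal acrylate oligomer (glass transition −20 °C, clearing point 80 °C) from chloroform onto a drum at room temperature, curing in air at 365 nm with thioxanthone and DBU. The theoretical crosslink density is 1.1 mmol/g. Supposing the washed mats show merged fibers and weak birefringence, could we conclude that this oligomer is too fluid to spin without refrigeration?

Your fibers land soft and stay soft until a reaction sets them. Whenever a shape is decaying while chemistry fixes it, what survives depends on the ratio of two rates. A poor result can mean either fast flow or slow setting, and cooling slows both.

Here, fusion and loss of mesogen alignment compete with acrylate crosslinking, which oxygen hinders. Merged, weakly birefringent mats would suggest that gelation came too late. Blaming fluidity could lead you to discard a usable oligomer, or to slow its cure further.

So that conclusion wouldn't follow. In this chemistry, warming the collector can improve both fiber definition and alignment, probably because curing gains more than flow does. The evidence is limited and qualitative, and chilling is untested, but slow cure should be your first suspect.

Bring the drum surface to about 50 °C with an infrared lamp, leaving the chamber near 26 °C, and make an otherwise identical unheated run. Wash both mats in dichloromethane, then examine fiber shape by electron microscopy and alignment by polarized microscopy before you judge the oligomer.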